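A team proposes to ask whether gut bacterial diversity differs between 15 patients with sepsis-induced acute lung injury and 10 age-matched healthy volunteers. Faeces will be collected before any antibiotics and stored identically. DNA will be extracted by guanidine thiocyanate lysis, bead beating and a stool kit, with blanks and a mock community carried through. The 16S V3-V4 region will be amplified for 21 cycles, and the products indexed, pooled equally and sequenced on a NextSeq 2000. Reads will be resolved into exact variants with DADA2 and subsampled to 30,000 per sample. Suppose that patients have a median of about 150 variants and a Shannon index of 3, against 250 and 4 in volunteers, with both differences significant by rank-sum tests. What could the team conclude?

The result indicates that the patients have less diverse faecal bacterial communities, with about 40% fewer detected variants. The Shannon values correspond to roughly 20 equally abundant variants in patients against 55 in volunteers.

Shallow sequencing could mislead if it missed enough organisms to create that gap. At 30,000 reads, however, a variant making up 0.1% of the community yields about 30 reads, and detection only becomes unreliable around 0.01%. Missing rarer variants lowers the absolute richness count, but both groups are sampled to the same depth, and such variants contribute very little to the Shannon index. They could not plausibly account for a whole unit of difference.

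The team can conclude that these patients have lower observed richness and Shannon diversity than age-matched healthy people, and that the difference was present before antibiotic treatment. This is an association with the illness as a whole, since the comparison does not establish cause or separate lung injury from sepsis.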